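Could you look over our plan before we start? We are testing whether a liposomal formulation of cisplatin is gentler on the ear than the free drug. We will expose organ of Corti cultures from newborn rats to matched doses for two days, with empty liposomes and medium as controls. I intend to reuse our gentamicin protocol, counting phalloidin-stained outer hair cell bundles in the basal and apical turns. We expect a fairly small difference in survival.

Require a cell body beneath every bundle you score as a survivor. Cisplatin can destroy the body while sparing the top of the cell, and if your formulations do this unequally, bundle counts could create or conceal the small advantage you expect. Your old protocol is reasonable for gentamicin, which decapitates only about one cell in fifty in neonatal mouse cultures. For cisplatin, think of one in fourteen. Those are loose estimates that may not transfer to rats or liposomes, so begin with a pilot.

1. Label every arm with phalloidin and anti-myosin VIIa.
2. Collect confocal stacks over equal lengths at fixed positions in each turn, and examine the optical sections individually.
3. Record complete cells, bundles missing a body, and bodies missing a bundle. The last may still be alive, so show them separately.
4. For each turn, divide the mean number of complete cells by the corresponding control mean and multiply by 100.
5. Compare the share of bundles missing a body between formulations, to see how far surface scoring would have misled you.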